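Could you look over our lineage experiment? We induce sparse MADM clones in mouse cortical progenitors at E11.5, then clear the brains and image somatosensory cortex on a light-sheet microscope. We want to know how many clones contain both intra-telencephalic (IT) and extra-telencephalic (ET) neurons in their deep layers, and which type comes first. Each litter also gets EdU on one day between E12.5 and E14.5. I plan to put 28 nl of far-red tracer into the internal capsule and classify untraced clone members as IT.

Move your main injection to the corpus callosum. A capsule injection that small mostly marks neurons born at E13.5. Your clones will also contain E12.5 neurons, which are largely unlabeled from either site. Your rule would make them IT, creating falsely mixed deep-layer clones that seem to produce IT neurons first. Immature IT neurons broadly grow callosal axons, so you can identify them directly.

1. Schedule surgery for P5. Many of these axons are later pruned, and a delay will hide real IT siblings.
2. Pilot two sites, 1.0 and 1.4 mm posterior to bregma and 0.5 mm lateral. Collect brains after two hours and adjust until tracer stays within the tract. Check that your dye survives clearing.
3. Saturate the tract with 0.5% far-red cholera toxin B. Distribute about 460 nl at each site between 1.05 and 1.35 mm deep, never exceeding about 9 nl per second.
4. Give a subset of pups a distinguishable subcortical tracer too. Double labeling should be almost absent, and callosal tracer should largely spare CTIP2-positive cells.
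5. Image the uninjected hemisphere at P10. Require labeling in most neurons of the upper layers and 5A, and around 30% in 5B and 6. Discard weak fills, which inflate the ET count.
6. Score callosally traced deep-layer neurons as IT and the others as presumptive ET. In dual-traced brains, list double negatives separately and test for TLE4, since the earliest cohort may be a TLE4-positive layer 6 population.
7. Tally clones containing both classes. For order, divide traced EdU-positive neurons by all EdU-positive excitatory neurons within each layer and pulse date.

A callosal label is stronger evidence than its absence, because completeness in deep layers is less well established. Check how your tally changes when you set aside clones whose mixed status rests on a single negative cell.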